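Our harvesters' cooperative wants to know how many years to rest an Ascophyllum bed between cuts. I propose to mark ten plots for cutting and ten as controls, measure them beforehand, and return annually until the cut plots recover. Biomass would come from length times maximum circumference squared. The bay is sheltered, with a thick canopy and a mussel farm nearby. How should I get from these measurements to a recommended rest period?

Your rest period depends on biomass readings that mean the same thing each year, so settle those first. Your formula is the better predictor for harvested plants, but field experience suggests that mussels inflate maximum circumference and make heavily fouled shoots hard to separate intact. An extra 10% in girth reads as 21% more weed. Settlement in the cut plots could therefore reopen the bed too soon.

1. From the survey before cutting onward, measure every plant over 10 cm for length to the longest tip and circumference around all shoots 2–3 cm above the holdfast. Keep tape height and tension fixed, and note fouling. This is a workable, gentle alternative, though how much error it removes is still unknown.

2. Take only length for plants of 2–10 cm, and tally the rest. Add maximum circumference only where shoots come apart unharmed.

3. Outside the plots, measure, harvest, clean and weigh plants of all sizes, including regrowing ones. Regress log mass on log(length × basal circumference), or on log length for the small class. Expect about double the log-scale scatter of your original predictor.

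4. On about 20 heavily fouled outside plants, take length and both circumferences twice in place, recording breakage. Harvest, clean, remeasure and weigh them. Keep maximum circumference if it breaks nothing and agrees between repeats and after cleaning. Otherwise, hold the base to the same standard. If both read high, estimate the bias from predicted and actual weights and allow for it.

5. Using one predictor for the entire series, back-transform with a bias correction, add up the masses and divide by plot area.

6. Each year, calculate the ratio of cut to control biomass and divide it by the ratio before cutting. Carry both calibration error and variation among plots into its interval.

Agree on a recovery target with the cooperative beforehand, and set the rest period at the first year in which the interval's lower limit reaches it.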